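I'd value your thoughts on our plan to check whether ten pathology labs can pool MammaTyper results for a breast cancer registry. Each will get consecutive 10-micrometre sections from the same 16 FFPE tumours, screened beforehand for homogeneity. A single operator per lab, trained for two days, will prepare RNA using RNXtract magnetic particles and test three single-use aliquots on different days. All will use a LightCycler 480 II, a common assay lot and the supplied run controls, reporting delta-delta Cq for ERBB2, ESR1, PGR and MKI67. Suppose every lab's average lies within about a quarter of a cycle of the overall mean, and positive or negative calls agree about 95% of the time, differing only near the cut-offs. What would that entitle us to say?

Let's follow a section through the process. Cutting exposes RNA to air and moisture, while heating and protease treatment release it with somewhat variable fragmentation. Magnetic particles and tube walls can retain some, and leftover paraffin, wash alcohol or beads can impair amplification. Could ten labs doing this introduce their own biases?

They could, but losses shared by target and reference genes largely cancel in delta Cq, and short amplicons tolerate fragmentation. Gene-specific effects would survive normalisation, but local extraction is inside our comparison, so these are already in the result. We would worry about site shifts approaching a cycle, and we see at most about a quarter, or roughly 20% in relative expression. Single-use aliquots avoid repeated thawing, although their day-to-day scatter doesn't measure repeat extraction.

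Next, could averages hide errors in opposite directions on different tumours? In principle they could, but large errors would also flip calls well away from the cut-offs. Ours flip only nearby, as ordinary measurement noise predicts.

We can therefore say that MammaTyper is reproducible across these ten labs from section to result, including RNA preparation, and that pooling is justified under this protocol without site corrections. We should keep the continuous values and flag borderline calls, since registry agreement will depend on how many tumours lie near a cut-off. The claim covers trained operators, this instrument model, one lot and homogeneous tumours. It doesn't establish clinical accuracy or cover local fixation differences, and shared controls should track later lots.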